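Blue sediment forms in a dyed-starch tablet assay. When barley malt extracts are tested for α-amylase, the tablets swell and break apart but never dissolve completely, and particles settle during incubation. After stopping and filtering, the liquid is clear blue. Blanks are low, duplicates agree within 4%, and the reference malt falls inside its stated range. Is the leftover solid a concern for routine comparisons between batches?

No, the leftover solid is expected, and you can carry on comparing batches. The tablets contain dyed starch that has been cross-linked to make it insoluble. It swells in water, and α-amylase cuts off soluble blue fragments, which are what you measure in the filtrate. The substrate is supplied in excess, so some should always remain at the end.

Your controls support this. Low blanks show that little dye is escaping without enzyme, duplicates within 4% show that handling is consistent, and the reference malt shows that the assay is reading at the right level.

A few habits will keep results comparable from day to day:

1. Handle the settling the same way in every tube. Follow the kit's mixing instructions, and don't add shaking to keep the particles suspended, since some tablet methods are calibrated for an undisturbed incubation.

2. Keep time and temperature exact. Warm the extracts first, add tablets at fixed intervals, such as 30 seconds, and stop the tubes in the same order at the same intervals.

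3. Mix well after stopping and filter after a consistent standing time. If a filtrate ever looks hazy, refilter or centrifuge it, because stray particles raise the absorbance.

4. Stay within the kit's calibrated range. For an unusually active malt, dilute the extract further in assay buffer and repeat the incubation, as diluting the final blue liquid cannot correct for substrate running short.

5. Include the blank and reference malt in every run. When you change tablet lots, use the new lot's calibration and run the reference with both, so that a tablet difference isn't mistaken for a malt difference.

When two batches differ by only a few percent, that is about the size of your duplicate variation, so repeat from fresh extractions before ranking one above the other.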